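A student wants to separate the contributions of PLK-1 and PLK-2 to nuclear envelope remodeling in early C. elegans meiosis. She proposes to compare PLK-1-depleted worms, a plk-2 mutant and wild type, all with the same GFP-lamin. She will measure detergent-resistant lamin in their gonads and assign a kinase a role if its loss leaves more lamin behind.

**1. Why could her rule overlook a contribution?**

Lamin can wash out even when another meiotic change is impaired. In at least one plk-2 mutant, detergent removes most of it, but the rim-to-interior lamin ratio drops far less than usual at meiotic entry. She could wrongly dismiss PLK-2, and she has reason to check PLK-1 the same way.

**2. What should she measure?**

She should image mitotic and transition-zone nuclei in single confocal planes, starting with about five unextracted gonads per condition. Blind to condition, she subtracts background and divides rim by interior intensity. Each gonad yields one replicate, its mean transition-zone ratio divided by its mean mitotic ratio. After establishing that wild type drops, she compares each condition directly with it, adding gonads if uncertainty is large.

**3. How should she combine this with extraction?**

Extraction helps rank severity. Losing both changes indicates a strong defect, while matching wild type in both means neither assay detects an effect. Wherever lamin extracts normally but the drop is diminished, she should record a partial defect and count that kinase as a contributor.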